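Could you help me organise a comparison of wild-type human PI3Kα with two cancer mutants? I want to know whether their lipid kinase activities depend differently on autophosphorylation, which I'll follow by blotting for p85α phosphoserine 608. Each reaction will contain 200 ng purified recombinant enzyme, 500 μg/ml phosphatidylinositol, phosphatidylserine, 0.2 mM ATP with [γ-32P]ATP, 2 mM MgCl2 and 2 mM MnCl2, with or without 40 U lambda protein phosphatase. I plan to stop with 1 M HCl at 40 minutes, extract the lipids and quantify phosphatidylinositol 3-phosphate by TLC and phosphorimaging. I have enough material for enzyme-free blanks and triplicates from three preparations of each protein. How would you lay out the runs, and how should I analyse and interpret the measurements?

I first wonder whether the phosphatase could strip the label from PI3P, since that would look like lower kinase activity after dephosphorylation. It would need to remove an appreciable share of the product within 40 minutes. Lambda phosphatase is active in your manganese, but it is a protein phosphatase, and an inositol phosphate at a membrane surface should be a poor substrate. I expect little loss. Enzyme-free blanks cannot show this, but incubating labelled product with and without phosphatase, with the kinase inhibited, would confirm it cheaply.

Next I ask whether the two arms will really differ in phosphorylation, given that the kinase can keep replacing what is removed. You have roughly a picomole of kinase, and autophosphorylation is slow, so 40 U should comfortably win. Manganese also favours autophosphorylation in the untreated arm. Your blot will show the contrast, although it gives relative phosphorylation and not occupancy.

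I would run three blocks, each containing one preparation of every protein, with and without phosphatase in triplicate. That makes 18 reactions per block, plus blanks with and without phosphatase. Use a common lipid and ATP mix, match the phosphatase storage buffer, stagger starts and stops, and confirm that 40 minutes is in the linear range. Keep paired samples on the same TLC plate, and stop parallel unlabelled reactions in SDS buffer to blot for phosphoserine 608 and total p85α.

Subtract blanks, average the triplicates and calculate the treated-to-untreated activity ratio for each preparation. Compare the log ratios across proteins, accounting for block, with three preparations as your sample size. Provided the blot signal falls, ratios above one suggest inhibitory phosphorylation, ratios below one suggest stimulation, and ratios tightly around one indicate little dependence. Different ratios between mutant and wild type answer your question, though attributing an effect specifically to Ser608 would need an S608A variant.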